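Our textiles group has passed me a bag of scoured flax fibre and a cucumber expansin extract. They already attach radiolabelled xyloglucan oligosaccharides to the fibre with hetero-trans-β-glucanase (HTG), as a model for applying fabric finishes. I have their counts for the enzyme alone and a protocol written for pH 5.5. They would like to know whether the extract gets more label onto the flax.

Simply adding extract to their protocol is tempting, but a negative would tell me very little. Their pH is HTG's optimum, and that is where assistance from the bacterial expansin EXLX1 fades out, despite being evident at 6–6.8 and strongest at 4.5. Knowledge of this is limited to crude preparations of that pair. Cucumber expansin could peak elsewhere, so pH has to be a variable from day one.

My grid will be 4.5, 5.5, 6.0 and 6.8, with three extract tubes and three matched-buffer tubes at each. I want it on flax as supplied and flax pretreated with 6 M NaOH, since HTG favours alkali-treated cellulose. The extract brings its own buffer, which means checking pH in mock mixes big enough for the probe.

First I need time courses out to 24 hours at 22°C, to settle on an HTG dose and incubation that stay linear across the grid. Borrowing the filter-paper amounts, I'll soak 20 mg fibre in 20 µL holding 0.4 µg expansin, or buffer. Then I'll pipette in 10 µL of HTG and 1 kBq acceptor in 0.45 M sodium succinate with 0.1% BSA.

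Formic acid stops the reaction. Adsorbed label comes off in 6 M NaOH, with 12 hours at 20°C followed by an hour at 100°C, so I need my visor and alkali-proof tubes. The fibres then get an overnight running-water rinse before I dry and count them.

Once inactive-enzyme backgrounds are removed, I'll give the group absolute and relative rate gains for each pH. A sluggish control can make a trivial gain sound impressive.

Before crediting the expansin, I'll return to a pH that responds. Does the gain climb from 0 through 0.4 to 0.8 µg? Does it withstand excess BSA and vanish on soluble xyloglucan? Above all with a plant extract, does it give no product without HTG?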